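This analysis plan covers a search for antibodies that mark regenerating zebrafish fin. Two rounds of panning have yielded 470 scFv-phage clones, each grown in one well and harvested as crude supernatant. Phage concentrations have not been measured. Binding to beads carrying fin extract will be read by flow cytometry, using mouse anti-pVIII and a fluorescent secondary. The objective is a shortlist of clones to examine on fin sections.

Rationale. Unbound phage will remain in each well throughout primary staining. Washing first would leave nonspecifically attached phage exposed to the full antibody dose, so productive cultures could score as binders. Retaining free phage can make background lower and less dependent on titre while leaving enough signal to detect binding. They probably absorb surplus antibody, although this mechanism is untested.

Qualification. Fin extract will be coupled covalently to 300 nm carboxyl magnetic beads, and coating will be verified with antibodies to known fin proteins. Because support for this staining order is limited to one system, phage lacking scFv will be tested from 10^8 to 10^10/mL, with and without an early wash. We will adopt the order with the flattest, least variable background. A known binder, if available, will show whether competition dims real signal too much. Any increase in antibody, change of beads or wash buffer, or wider titre range will require a new series.

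Staining. Each well will receive 40 µL of beads bearing about 200 ng of protein and 100 µL of supernatant. After overnight incubation at 4°C, anti-pVIII will be added at 1 µg/mL with no preceding spin, wash or buffer change. Plates will be shaken for one hour at room temperature and spun at 8,000 × g for 10 minutes, adjusted to suit the plates. Pellets will be washed once in PBS and stained with fluorescent anti-mouse secondary at about 4 µg/mL.

Scoring. Each clone's geometric mean fluorescence over 10,000 events will be divided by the average for control phage across the expected titre range. Ratios of at least two, an arbitrary working cutoff, will advance.

Confirmation. Brightness also reflects antigen abundance, phage yield and scFv display, so it will not be interpreted as affinity. Shortlisted clones will be titred, sequenced and tested on sections. Some weak binders may be missed.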